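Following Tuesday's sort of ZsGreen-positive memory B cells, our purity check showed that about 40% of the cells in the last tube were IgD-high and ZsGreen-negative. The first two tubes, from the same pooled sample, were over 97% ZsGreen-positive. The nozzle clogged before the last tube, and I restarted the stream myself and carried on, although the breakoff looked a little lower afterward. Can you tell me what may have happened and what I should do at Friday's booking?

Most likely the drop delay was wrong after the restart. A lower breakoff means cells take longer to reach the point where drops are charged, so with the old setting the sorter deflects drops next to the intended ones. These are often empty, but some carry bystanders, which in your sample would mostly be IgD-high, ZsGreen-negative naive B cells. Residual debris or a slightly shifted nozzle could have moved the breakoff. Two clean tubes from the same pool argue strongly against a staining or biological explanation.

The other possibility is that a partial clog made the stream fan and spray unsorted cells into the tube. Compare the cells recovered with the sorter's count, if you can. A large shortfall of green cells favors the wrong delay, while wet deflection plates or splashed tube walls suggest spraying. Tell the facility about the clog, as they may have a record of the stream settings.

For Friday, filter through 35 to 40 micron mesh just before loading, and keep the cells cold at around 10 to 20 million per mL in buffer with 2% serum and 1 to 2 mM EDTA. If the prep is stringy, treat it with DNase in magnesium-containing medium before moving to EDTA. Have the drop delay calibrated, photograph the breakoff, turn on stream monitoring, and use a purity mode. Ask the staff to walk you through clog recovery at the start.

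If it clogs again, remove and cap the collection tube immediately. Clean the nozzle, dry the plates with the voltage off, let the stream stabilize, and rerun the drop delay with beads. Then sort and reanalyze a few hundred cells before continuing into a fresh tube. If clogs recur on a 70 micron nozzle, switch to 85 or 100.

Tuesday's first two tubes are fine to use. Leave the last out of bulk assays, unless the cells are still viable and worth re-sorting.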